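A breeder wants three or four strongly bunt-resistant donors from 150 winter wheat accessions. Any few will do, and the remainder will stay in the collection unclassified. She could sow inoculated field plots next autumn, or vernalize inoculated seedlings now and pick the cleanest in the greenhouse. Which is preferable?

Model answer: The second option judges resistance in artificially reared organisms, which often succumb too readily. Cultured heartworm larvae, for example, are paralysed by doses that host-reared larvae tolerate, probably through frailty. Likewise, chilled greenhouse wheat can exceed 10% bunt although its resistance holds outdoors.

That does harm when failures are used to declare genes overcome, or when every useful line must be found. This breeder needs only a few outstanding ones. Strong resistance still shows indoors, and rankings broadly agree with the field.

She should therefore start in the greenhouse. She can coat seed with about 0.75 g of local spores per 100 g, include the usual checks, confirm that the susceptible one is heavily bunted, and take the accessions nearest zero.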